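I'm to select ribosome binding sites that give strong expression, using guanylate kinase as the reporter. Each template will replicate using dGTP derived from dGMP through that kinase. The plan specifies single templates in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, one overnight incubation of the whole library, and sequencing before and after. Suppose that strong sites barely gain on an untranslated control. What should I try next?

I could add rounds, but I notice that I'm locating activity by a product that might not stay where it was made. Once such evidence wanders, poor performers get undeserved credit. Microscopists meet this when dye leaves light-damaged mitochondria and shines on in other membranes, so a cell stays bright while its mitochondria fade.

My wandering material would be nucleotide from the strong expressers. This membrane lets nonproducers replicate beside producers, probably by leakage, and I might wrongly decide that the sites hardly differ.

I can't count on charge or separate encapsulation to prevent that. I'll try 30 mol% cholesterol, scaling the phospholipids down together. For both membranes, I'll prepare strong and untranslated controls separately, then run them alone and mixed equally after the final thaw, with DNase outside. If specific qPCR shows the untranslated template doing better in the mixture, it is being fed. I'll expect some feeding to remain, and keep whichever membrane separates the controls best while leaving enough DNA to recover.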